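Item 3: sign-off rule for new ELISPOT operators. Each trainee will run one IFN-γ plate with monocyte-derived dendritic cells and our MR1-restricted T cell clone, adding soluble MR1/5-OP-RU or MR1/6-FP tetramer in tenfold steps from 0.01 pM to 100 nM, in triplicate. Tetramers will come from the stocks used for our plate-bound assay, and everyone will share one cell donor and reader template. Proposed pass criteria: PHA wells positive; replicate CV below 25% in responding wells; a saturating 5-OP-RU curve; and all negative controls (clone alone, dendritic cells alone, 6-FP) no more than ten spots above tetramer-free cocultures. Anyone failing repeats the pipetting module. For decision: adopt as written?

A shared donor and reader template remove two large sources of variation between trainees. PHA shows that the cells and detection reagents work, and restricting the CV limit to responding wells avoids the worst counting noise. The less settled ingredient is the tetramer.

What comes with it besides MR1 and ligand? In a plate-bound assay, the protein is coated and the liquid is normally washed away before cells arrive. Added in solution, everything in the stock stays for the whole incubation. MR1 is commonly refolded from bacterial inclusion bodies, so that may include endotoxin, and the stock may also contain preservative. Good performance after coating and washing excludes neither.

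Would these cells care? Monocyte-derived dendritic cells are very sensitive to endotoxin and can respond with cytokines, including IL-12, that promote IFN-γ release from MR1-restricted cells without an activating ligand. The 6-FP wells could therefore rise at the highest doses despite perfect pipetting. At 100 nM, the tetramer amounts to tens of micrograms per millilitre, so the stock may not be diluted very far. Azide, if present, could instead depress the top of the 5-OP-RU curve and spoil the plateau.

Could the other controls identify this? The clone-alone, dendritic-cell-alone and baseline wells cannot expose a contaminant unless they receive the stock. Spots in the 6-FP wells would look just like careless carryover of agonist, and the trainee would repeat a module that could not fix them. The stocks may be clean, but the rule assumes so without evidence in this format.

Do not adopt it as written yet. Have an experienced operator run the exact plate once, with the intended stocks and donor. If it meets every criterion, adopt the rule unchanged. If 6-FP rises or the agonist curve falls at the top, restrict scoring to the doses that behave, provided they still include a plateau. If they do not, obtain low-endotoxin, preservative-free tetramers before assessing anyone.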